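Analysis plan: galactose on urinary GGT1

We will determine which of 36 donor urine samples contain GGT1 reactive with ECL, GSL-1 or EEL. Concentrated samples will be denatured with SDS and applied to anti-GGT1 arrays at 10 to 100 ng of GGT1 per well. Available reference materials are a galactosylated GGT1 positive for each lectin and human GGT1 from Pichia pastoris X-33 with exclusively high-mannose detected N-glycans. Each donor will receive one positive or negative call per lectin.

The Pichia material will not be assumed negative. These three lectins can bind it, and a cutoff derived from binding wells can conceal positive donors. Because results differ between laboratories, we will assess it in our own assay before scoring.

For each lectin, we will run Pichia GGT1 and the positive at 10, 30 and 100 ng, alongside buffer alone, all in triplicate. An antibody probe will confirm equal capture. A control passes if it remains at background at every input while the positive binds.

On failure, we will first try urinary GGT1 digested with β-galactosidase for ECL or α-galactosidase for GSL-1 and EEL. This material must have verified digestion and pass the same assessment.

The initial cutoff will be the passing control's mean plus three standard deviations. Before attributing reactivity to galactose, we will compare galactosidase, Endo H and mock digests and require loss with galactosidase.

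Each new lectin lot will trigger reassessment. No donor calls will be issued for a lectin until it has a passing control.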